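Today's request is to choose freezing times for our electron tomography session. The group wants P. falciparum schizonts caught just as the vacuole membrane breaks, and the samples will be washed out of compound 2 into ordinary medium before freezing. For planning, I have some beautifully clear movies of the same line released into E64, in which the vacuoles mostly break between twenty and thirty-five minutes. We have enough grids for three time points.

If I copy those times, I may freeze mostly empty red cells. E64 can postpone vacuole breakdown and poration as well as prevent bursting, stretching the wait roughly twofold, and our samples will have none. I need a fresh movie in the actual sample medium at 37°C, clocked from washout. I will place the three freezes across its distribution of vacuole rupture times. Simply dividing by two would be unsafe, because the delay is not seen consistently between labs. A separate E64 well will tell me whether it happens here.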